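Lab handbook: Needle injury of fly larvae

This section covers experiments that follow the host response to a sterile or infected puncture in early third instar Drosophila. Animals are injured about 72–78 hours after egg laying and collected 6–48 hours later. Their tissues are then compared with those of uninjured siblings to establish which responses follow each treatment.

1. For septic wounds, dip larvae in bacteria beforehand, because the coating is enough to infect.
2. Submerge them in mineral oil and puncture them there. In PBS, body pressure regularly forces out gut and fat body, even with fine needles.
3. Hold all groups, controls included, in oil on ice for ten minutes. Cold probably reduces contractions while sealing starts.
4. Move them to fresh food to recover, discarding any with exposed organs.
5. Pilot the procedure, scoring extrusion and overnight survival, since the benefit of oil has not been quantified.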